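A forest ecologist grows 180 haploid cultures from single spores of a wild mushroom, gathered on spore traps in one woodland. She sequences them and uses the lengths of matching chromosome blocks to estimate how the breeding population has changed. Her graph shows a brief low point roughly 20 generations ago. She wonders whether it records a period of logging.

Question 1: What besides logging could produce this shape?

Answer: Spores from one mushroom share blocks whose common ancestor lived under 1.5 generations ago. Even when detected correctly, such blocks can partly cause an IBDNe low point near generation 20. Taking them out of simulated data makes it far shallower.

Question 2: Should she discard all blocks below 4 cM?

Answer: No. Siblings' blocks are mostly much longer and would remain, while estimates of the more distant past would suffer. She should keep about 2 cM with hmmIBD.

Question 3: What should she do, given that real blocks have unknown ages?

Answer: She should compute total shared length over map length for every pair, thin the cultures at several thresholds spanning 0.25 to 0.5, and refit. This workaround is unvalidated and can exaggerate recent size. Because experience across labs is inconsistent and fungi need separate benchmarks, she should simulate a comparable stable population, test removal of the youngest blocks, and tune the thinning there. Blaming logging would still take independent evidence.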